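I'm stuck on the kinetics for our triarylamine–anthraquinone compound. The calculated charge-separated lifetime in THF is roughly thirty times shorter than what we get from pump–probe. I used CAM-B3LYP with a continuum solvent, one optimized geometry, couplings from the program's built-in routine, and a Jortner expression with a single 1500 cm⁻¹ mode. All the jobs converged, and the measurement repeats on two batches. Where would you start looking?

I'd start with the recombination energy gap. You're probably in the inverted region, where an error of 0.2 to 0.4 eV can give a factor of thirty, and that's within the usual error for this method. Compare your gap with the difference between the oxidation and reduction potentials, ideally in THF, corrected for Coulomb attraction, and rerun the rate with that value. The direction is diagnostic, because you need a larger gap to lengthen the lifetime. If experiment gives a smaller one, the fault lies elsewhere.

Check the reorganization energy alongside it, since overestimating it also speeds up inverted recombination. Use state-specific solvation, as ordinary linear response handles charge-separated states poorly, and make sure the solvent contribution isn't counted twice. Only high-frequency reorganization belongs in the 1500 cm⁻¹ mode. Putting the aryl torsions there can inflate the rate considerably, so move them into the classical term.

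The coupling comes next, and it only needs to be 5.5 times too large. Confirm that it connects the charge-separated state to the ground state, and that the root has close to a full electron transferred. Recompute it at the relaxed charge-separated geometry, then scan the linking torsion in 15° steps and Boltzmann-average the squared coupling. If fragment charge difference and generalized Mulliken–Hush disagree by more than about twofold, suspect mixing with a local excitation and use a multistate treatment. Do so even when they agree if your routine is two-state and local excitations lie within a few tenths of an eV of the charge-separated state. The large gap to the ground state can magnify slight mixing into an inflated coupling, even for a fairly pure root. That may not apply to your compound, so include the ground state and those excitations together and check whether the coupling drops.

If those hold up, consider spin. Anthraquinone undergoes very fast intersystem crossing, so you could be measuring a triplet ion pair while calculating singlet recombination. I'd move this to the top if the measured lifetime is tens of nanoseconds or longer. A magnetic field effect or time-resolved EPR would be better evidence than oxygen quenching, since oxygen also reacts with the radical anion.

I'd be content with agreement within a factor of five to ten. Beyond that, report the range of lifetimes you get by shifting the gap and reorganization energy by ±0.1 eV.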